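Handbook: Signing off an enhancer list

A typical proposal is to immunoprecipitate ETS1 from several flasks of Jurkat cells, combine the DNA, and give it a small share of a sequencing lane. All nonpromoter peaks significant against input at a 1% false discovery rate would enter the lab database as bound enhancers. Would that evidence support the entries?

It would not suffice alone.

1. Overlay a primary T cell DNase map. Expect about a quarter of all peaks to miss it, nearly all distal and mostly failing ChIP-qPCR.
2. Run qPCR on about ten score-matched pairs of distal peaks, one inside and one outside the map, in two fresh ChIPs. Outside calls are probably mostly false, but a stricter cutoff might also clear them.
3. Choose whichever criterion predicts validation. Tighten the cutoff if passing follows score in both groups. If only inside peaks pass, enter only overlapping peaks.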